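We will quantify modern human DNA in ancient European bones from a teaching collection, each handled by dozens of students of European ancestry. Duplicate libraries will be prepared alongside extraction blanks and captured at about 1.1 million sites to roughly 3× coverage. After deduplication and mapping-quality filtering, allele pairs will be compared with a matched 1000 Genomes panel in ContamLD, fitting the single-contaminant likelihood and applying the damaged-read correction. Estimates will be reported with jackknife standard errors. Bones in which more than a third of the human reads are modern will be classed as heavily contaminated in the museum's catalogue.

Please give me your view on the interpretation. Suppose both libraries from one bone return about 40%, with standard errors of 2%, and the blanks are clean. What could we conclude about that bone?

A modern DNA fragment on this bone arrives from one student's skin, settles among fragments from dozens of others, and is extracted and captured with them. When its read is paired with a read at a linked site, a modern partner will usually come from a different student. ContamLD measures the resulting loss of allele correlation, but its single-contaminant model assumes that two modern reads come from the same person and retain that correlation.

The size of this error can be roughly calculated. With modern fraction c and one contaminant, the share of pairs drawn from different people is 2c(1 − c), so a 40% estimate corresponds to 48% of pairs. With many contaminants, that share approaches 1 − (1 − c)², which reaches 48% at only 28% contamination. Five equal contributors give about 29%, and even two give about 31%. The discrepancy would be trivial at a few percent contamination, but here it crosses the catalogue threshold. One handler would have to dominate for 40% to hold, which is unlikely with this history.

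A fragment might also deaminate during years in a drawer and then pass as ancient, weakening the damaged-read correction. That would lower the estimate, but recent DNA usually carries little damage, so it is unlikely to cancel the inflation. The correction itself adjusts the baseline and does not restore correlation between different students' reads.

The bone is therefore substantially contaminated, but it has not been shown to exceed one third, and the likelier figure is roughly 30%. Both libraries share the same bias, jackknife errors describe only precision, and clean blanks say nothing about earlier handling. The heavy classification should be withheld until the data are refitted with multiple contaminants, calibrated against simulated many-donor mixtures, or checked with a damage-based estimator that does not depend on donor number.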